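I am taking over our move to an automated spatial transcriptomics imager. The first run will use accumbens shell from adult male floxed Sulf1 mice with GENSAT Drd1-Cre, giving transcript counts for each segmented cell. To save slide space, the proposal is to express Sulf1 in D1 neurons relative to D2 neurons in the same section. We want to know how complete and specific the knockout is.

That ratio needs a normal denominator, and these mice do not supply one. By in situ hybridization, most of their shell D2 neurons fall below the Sulf1 threshold, as do most D1 neurons. If both counts drop, the ratio could look almost unchanged despite extensive loss. The evidence comes from one weak probe, so I should expect the effect on this instrument and measure its size myself.

I need slide space for conditional, Cre-negative and germline-null mice, three apiece, run together. The panel must cover the deleted exons, Drd1 and Drd2. Controls and nulls will define the cutoff, and if their counts overlap I will work on detection first. With sample identities masked, I will compare each cell type with its counterpart in both references, using counts per cell and percent positive.

Better imaging will not tell me whether D2 cells lost the gene during development or merely lowered its expression, and neither account is confirmed.

I am dropping the within-section ratio. I will report the populations separately and withhold the label "D1-specific" if both decline.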